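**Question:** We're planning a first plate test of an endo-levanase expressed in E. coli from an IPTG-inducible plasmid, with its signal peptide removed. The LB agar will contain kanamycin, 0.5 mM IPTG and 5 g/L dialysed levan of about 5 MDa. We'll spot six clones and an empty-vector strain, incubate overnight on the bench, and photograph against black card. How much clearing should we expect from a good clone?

**Best answer:** Most people would first ask whether the gene will be induced on solid medium, but the IPTG in your agar covers that.

I'd look instead at the gap between the activity you want and the outcome you're watching. If the outcome needs something that the activity doesn't guarantee, perfectly good candidates fail. T cell screens suffer from this: cells able to kill a tumour get rejected for not multiplying, possibly because multiplication needs stimulation that the tumour doesn't supply.

For you, cutting levan is the killing and clearing is the multiplying. Transparency probably comes only once the longer fragments have been hydrolysed as well, so you could conclude that a highly active construct is dead.

You may see no clearing at all. In this setup, expressing E. coli can give a wide halo that is more turbid than the rest of the plate. Fragment aggregation might explain it, but that's untested. About 20 µg of purified enzyme gives a clear centre surrounded by turbidity, and makes a useful control.

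Score either change as a candidate positive. Then melt plugs from the halo, its border, distant agar and the vector control at 100°C, and run 0.5 µL of each on silica thin-layer chromatography. A good clone should show an oligosaccharide ladder in the halo and border samples only.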